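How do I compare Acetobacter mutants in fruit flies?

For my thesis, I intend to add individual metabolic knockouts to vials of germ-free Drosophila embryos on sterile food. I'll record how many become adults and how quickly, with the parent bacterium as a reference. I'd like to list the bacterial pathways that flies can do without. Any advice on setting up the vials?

The natural first move is a generous inoculum, but that alone cannot justify your list. In Aedes aegypti, E. coli β-oxidation mutants match wild type at roughly 10⁸ CFU/mL and give fewer adults from a sparse start. That isn't established for flies, so check by giving every mutant both a light and a heavy dose.

Concentrations in mosquito water won't translate directly to fly food. Find a low dose at which your parent strain reliably supports development, and plate it to learn what you actually add. Include the parent at both doses and germ-free vials. Keep food equal, and track deaths and stalling alongside adult numbers and timing.

Also count bacteria in the food over time and in larvae, including late ones. A defect confined to the light dose, with normal counts, calls for complementation. With low counts, try an intermediate dose and sort out growth or colonization before blaming metabolism. If the doses agree, you have no sign of masking. Leave a pathway off your list until its mutant has passed at both.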